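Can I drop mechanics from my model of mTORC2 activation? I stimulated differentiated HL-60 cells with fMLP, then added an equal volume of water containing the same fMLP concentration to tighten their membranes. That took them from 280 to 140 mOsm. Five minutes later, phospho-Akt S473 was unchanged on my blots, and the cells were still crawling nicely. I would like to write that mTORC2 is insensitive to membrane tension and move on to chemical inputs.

Not yet, because tension may never have risen. These cells can buffer a twofold dilution, and continued crawling suggests that yours did. Expect higher tension and lost polarity at 70 mOsm.

Try one, two and three volumes of water, keeping fMLP constant. Measure AFM tether force on the same cells beforehand and five minutes afterward, then repeat your blot at the mildest dose that reliably raises it. Confirm any response by substrate stretch, since dilution has side effects. Evidence at 140 mOsm is sparse and varies between labs, so check that dose yourself.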